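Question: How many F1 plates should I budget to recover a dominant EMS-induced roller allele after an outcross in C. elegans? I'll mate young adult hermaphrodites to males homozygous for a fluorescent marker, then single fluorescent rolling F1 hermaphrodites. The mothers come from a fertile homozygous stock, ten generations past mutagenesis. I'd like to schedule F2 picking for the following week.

Best answer: Mistaking self progeny for cross progeny is the common snag, but your marker prevents it. EMS, adult parents and dominant F1 picks do recall another problem. Freshly damaged DNA may become mutant only partway through an embryo's development, which probably explains why F1s from treated adults often don't transmit, and is the reason to treat L2s in such screens.

That requires unresolved lesions in the gametes. Ten generations on, your allele is an ordinary sequence change, present from fertilisation and inherited by body and germline alike.

Use your young adults and single the usual five or six F1s. Expect about three-quarters rollers in each brood, and pick F2s on schedule.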